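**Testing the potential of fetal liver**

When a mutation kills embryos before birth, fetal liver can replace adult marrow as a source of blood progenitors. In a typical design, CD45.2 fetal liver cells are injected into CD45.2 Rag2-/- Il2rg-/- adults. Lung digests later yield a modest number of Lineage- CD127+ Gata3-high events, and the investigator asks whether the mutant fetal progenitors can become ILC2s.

Crediting these events to the embryo assumes that the adult lung contributed none. However, Rag2-/- Il2rg-/- lungs may harbor immature ILC-like cells, including some rich in Gata3. They hardly affect a robust reconstitution, but they can explain the whole of a weak one. Their useful distinguishing feature is the absence of ST2 and CD25.

Prepare three identically conditioned groups that receive mutant liver, wild-type littermate liver, or no cells. The last group is essential because the residual population is not found in every laboratory, and irradiation cannot be assumed to remove it. Stain all groups together, select Lineage- CD127+ Gata3-high RORγt- events, and count only those bearing both ST2 and CD25. This gate should be essentially blank in uninjected animals and obvious after wild-type transfer. Check B or T cells for independent proof of engraftment.

Mutant counts and frequencies that clearly exceed the uninjected baseline support ILC2 potential. If only marker-negative cells appear, withhold judgment and genotype sorted cells, or repeat the transfer into CD45.1 hosts.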